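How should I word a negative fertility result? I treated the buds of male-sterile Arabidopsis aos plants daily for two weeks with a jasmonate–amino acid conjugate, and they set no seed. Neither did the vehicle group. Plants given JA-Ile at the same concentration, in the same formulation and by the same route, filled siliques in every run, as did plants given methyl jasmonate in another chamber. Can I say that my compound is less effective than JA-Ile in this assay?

Yes. A sterile result is uninterpretable when nothing shows that the treatment can deliver an active conjugate to the anthers. That is the usual trouble with ordinary sprays, where methyl jasmonate restores fertility but JA-Ile, the hormone itself, essentially fails. Your JA-Ile was applied identically and rescued repeatedly, so your assay can detect an active conjugate.

Make the comparison as planned, reporting responding plants and siliques per plant. Write that the candidate did not restore fertility under conditions in which JA-Ile did, meaning that it is less active or less well delivered.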